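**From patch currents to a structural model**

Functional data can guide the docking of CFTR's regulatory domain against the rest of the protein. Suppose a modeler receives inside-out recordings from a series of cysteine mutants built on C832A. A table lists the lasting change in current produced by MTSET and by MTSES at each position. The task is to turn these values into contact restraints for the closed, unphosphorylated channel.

Obtain matching recordings of C832A itself before assigning any restraint. MTSET can increase its current two- to threefold, with or without PKA, so treating every lasting rise as a contact builds a false interface.

Calculate F = I(after MTSET)/I(ATP alone) from leak-subtracted currents, and retain as candidates only positions significantly above the parent. These often rise tenfold or more. Discard the MTSES column, because 50 µM already causes deep, irreversible inhibition without an added cysteine.

Published experience is inconsistent, so ask for both background effects to be checked under the original recording conditions.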